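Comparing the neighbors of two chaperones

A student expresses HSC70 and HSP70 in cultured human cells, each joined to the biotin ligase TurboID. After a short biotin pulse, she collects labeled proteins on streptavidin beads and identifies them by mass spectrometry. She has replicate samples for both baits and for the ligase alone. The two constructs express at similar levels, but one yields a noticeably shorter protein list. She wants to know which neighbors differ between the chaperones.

Unequal lists deserve special suspicion when baits capture partners through fused wild-type ubiquitin. That design can lose nearly all signal for one paralog, probably because chains built on lysine 48 send the catch to the proteasome, and it calls for rebuilding with K48R.

These baits carry a biotin ligase and no fused ubiquitin, so the ordinary analysis applies. Test each bait against the ligase-only samples, controlling the false discovery rate at 5%. Then compare normalized intensities directly between baits, and report the differences as candidate differences in proximity.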